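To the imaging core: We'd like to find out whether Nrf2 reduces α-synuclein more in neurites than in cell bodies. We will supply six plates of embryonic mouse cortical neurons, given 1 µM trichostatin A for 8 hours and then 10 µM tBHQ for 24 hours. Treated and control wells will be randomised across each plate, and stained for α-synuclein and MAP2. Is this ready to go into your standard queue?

Thank you for the details. Plate position is the commonest concern with these comparisons, and your randomisation covers it. Our question is about using a stressor to call up a stress defence, when the thing being measured is itself sensitive to stress. In that arrangement the reagent may add to the problem about as much as the defence subtracts, and no image analysis can separate the two contributions.

For you, the stressor is tBHQ, which begins to injure cortical neurons at around 10 µM, and the sensitive quantity is α-synuclein. After trichostatin A, this dose can induce Nrf2 target genes while making essentially no difference to α-synuclein. Oxidative promotion of aggregation is a plausible reason, though it hasn't been demonstrated. You would probably be comparing two changes close to zero, and could report that neither compartment responds to Nrf2.

We suggest holding the six plates until you have picked an activator by its neuronal toll at a matched level of Nrf2 activity. Treat astrocytes and astrocyte-free neurons separately for 8 hours with tBHQ (1, 10 and 50 µM) or CDDO-TFEA (5, 50 and 250 nM). Line up the doses by Srxn1 qPCR in the astrocytes, and reject any that induces Jun in the neurons or reduces their survival at 24–48 hours. Nanomolar CDDO-TFEA should pass, and it does lower accumulated α-synuclein once Nrf2 is de-repressed, but it spares the normal synaptic pool, so use overexpressing or fibril-seeded neurons. When you have confirmed a dose, use it for the 24-hour step, add wells with each drug alone, and send us the plates.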